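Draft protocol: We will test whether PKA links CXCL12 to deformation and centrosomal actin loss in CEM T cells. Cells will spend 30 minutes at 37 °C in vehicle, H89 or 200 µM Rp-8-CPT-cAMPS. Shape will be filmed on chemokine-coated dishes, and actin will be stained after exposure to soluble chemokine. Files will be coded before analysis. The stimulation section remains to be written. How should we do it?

Comments: The missing section may set your inhibitor's potency, because that inhibitor shares a binding site with a signal made downstream of the stimulus. In such an arrangement, choosing the biggest response can mean making enough signal to crowd the drug out.

The signal here is cAMP, and the vulnerable drug is the Rp compound. Gi coupling offers no reassurance, as CEM cells answer CXCL12 with a brief cAMP increase that is partly calcium-dependent. At high chemokine doses the antagonist fails, probably through competition, while ATP-competitive H89 still works. You could end up calling a real PKA effect nonspecific. A three- to fourfold weaker stimulus lets the antagonist act, so write the section this way.

1. Titrate the two formats separately, including 1 and 0.3 µg/ml for coating, and 100 and 25 ng/ml in solution. Keep the antagonist constant.
2. Select a reduced dose at which vehicle cells still respond clearly.
3. Measure each response from that treatment's own resting value, since inhibiting PKA makes unstimulated cells rounder.
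4. Confirm the shape result at full dose with cell-permeant Ht31 (20 µM, one hour) and its inactive control. It disrupts PKA anchoring without competing with cAMP.
5. Report both chemokine doses.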